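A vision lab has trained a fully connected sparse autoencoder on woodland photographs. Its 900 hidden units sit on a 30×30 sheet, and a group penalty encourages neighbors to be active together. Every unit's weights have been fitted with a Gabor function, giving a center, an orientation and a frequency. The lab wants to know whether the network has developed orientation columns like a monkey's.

Plot each well-fitted unit at its receptive-field center, colored by orientation, and test for clustering there. The reason follows from how the sheet forms.

Each unit has a sheet position g, an image position r and an orientation θ. Domains on the sheet mean that nearby g implies similar θ. Primate cortex is also smoothly retinotopic, so nearby r implies nearby g. Chaining these gives domains in visual space.

The group penalty rewards only shared activity, so it does not guarantee the retinotopic link. Distant clusters can view the same spot at orthogonal orientations, which coloring the sheet would conceal.

We therefore need a statistic on r. Split orientations into four, five and then six equal ranges. For a class of M units, count centers in B ≈ M equal bins, giving fractions p. Domains concentrate these fractions, raising D = Σ p log(pB), summed over occupied bins. Rank D among 10,000 sets of M uniformly random points in the same region.

Typical or low values count against primate-like columns, provided the test detects synthetic domains. Uneven placement also raises D, so check high values by shuffling orientations among the fixed centers.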